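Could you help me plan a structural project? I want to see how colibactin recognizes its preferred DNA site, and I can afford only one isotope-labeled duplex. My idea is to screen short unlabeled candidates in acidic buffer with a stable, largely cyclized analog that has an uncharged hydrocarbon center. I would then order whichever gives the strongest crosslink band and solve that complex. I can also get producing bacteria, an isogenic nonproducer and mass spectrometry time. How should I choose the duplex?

Hold the order, because that screen could select a site colibactin rejects. The mostly cyclized, methylene-linked analog at pH 5 robustly crosslinks sites with two central GC pairs. Bacterial colibactin at pH 7.4 favors AT-rich sites and leaves those GC-centered ones almost uncrosslinked.

I chiefly suspect the replaced center, though cyclization or acidic, cell-free conditions may play a part. In the natural crosslink, a protonated nitrogen sits near the central adenines, and your analog lacks that feature of the very complex you want to see.

First, buy two cheap single-site duplexes. Give one the native site, and change both central pairs to GC in the other, since colibactin tolerates one. This rejected site is your most informative sample.

Second, expose each to the producer and the nonproducer. A serviceable method is to add 60 μL of culture at OD600 0.4–0.5 to 2 μg of DNA in 140 μL of DMEM-HEPES at pH 7.4 and incubate for 5 hours at 37 °C. In parallel, run the analog in that medium and in your acidic buffer, with vehicle controls. Keep all exposures below saturation.

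Third, run a denaturing gel and calculate 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity). Compare which site wins within each agent, since absolute yields from a culture and a pure compound are not equivalent.

Fourth, if the same site wins, extend the comparison to central, reacting and flanking substitutions, and locate the reacting bases. One option is depurination at 90 °C for 1 hour, precipitation, and cleavage in 1 M piperidine at 90 °C for 30 minutes, followed by mass spectrometry of the fragments. This also reveals one-strand adducts in samples with no crosslink band.

Use the analog as a surrogate only if rankings and reacting bases both match. Otherwise, choose the labeled duplex from the bacterial ranking and crosslink it with the bacteria.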